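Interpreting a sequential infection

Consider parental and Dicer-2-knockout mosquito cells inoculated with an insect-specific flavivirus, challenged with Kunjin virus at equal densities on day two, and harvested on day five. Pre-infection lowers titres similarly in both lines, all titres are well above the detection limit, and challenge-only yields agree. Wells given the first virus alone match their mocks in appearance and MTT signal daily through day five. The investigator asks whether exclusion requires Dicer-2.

The standard approach compares exclusion between the lines, and its weakness is that the first virus sometimes damages cells lacking RNA interference. Low yields from dying cells can then disguise a lost mechanism, even with matched densities and agreeing controls. Here, however, both lines remain as healthy as their mocks through harvest, by both microscopy and metabolic assay. The ordinary comparison is therefore appropriate.

For each independent experiment, calculate exclusion in each line as log10(challenge-only titre / pre-infected titre). Subtract the parental value from the knockout value, and report the mean difference with its confidence interval. Show the existing viability data alongside it as 100 × infected signal / mock signal. Since the titres lie well above the detection limit, the assay floor is not concealing a difference.

Clear exclusion of similar size in the healthy knockout supports the conclusion that Dicer-2 is not required for this virus pair over this period. The confidence interval indicates how large a partial contribution could have gone undetected.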